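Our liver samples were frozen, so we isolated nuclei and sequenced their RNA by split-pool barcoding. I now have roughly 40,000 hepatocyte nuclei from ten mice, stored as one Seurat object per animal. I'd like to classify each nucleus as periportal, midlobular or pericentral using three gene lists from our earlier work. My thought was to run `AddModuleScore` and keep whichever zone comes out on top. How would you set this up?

I would use Adjusted Neighborhood Scoring from the outset. `AddModuleScore` draws controls from expression bins, and in nuclei, just as in whole cells, the uppermost bin covers a huge range. Strong hepatocyte markers are likely to land there and be compared with genes far more or less abundant than themselves. Each list then carries a built-in bonus or penalty. Since neighboring zones differ only by degree, this can hand most nuclei to one zone, even if the lists share no genes.

1. Merge the hepatocytes from all ten mice. Separate scoring would change the controls between animals and exaggerate batch differences.
2. Arrange all genes by their mean log-normalized expression in those nuclei.
3. Set the control size to c = 100, and remove markers among the c/2 = 50 most expressed genes, which cannot be matched. If a list becomes very short, extend it or lower c.
4. For one zone at a time, delete its markers from the ordered genes and calculate the rolling average of gene means over c consecutive genes.
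5. Select as each marker's controls the window whose average lies closest to that marker's mean.
6. Within each nucleus, subtract the controls' mean expression from the marker's expression, and average these differences across the list.
7. Give the nucleus the zone with the greatest score.

Each score should average about zero over all nuclei. Plot the scores within independently identified groups, and suspect a remaining offset if one zone leads in all of them. If you have reference labels, compare your balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. A much better regression points to mismatched scales, whereas two poor results point to weak lists.

Expect some errors, particularly with lists carried over from other data. The scores depend on which nuclei you include and cannot prove that a zone is represented. Keep the continuous values too, because zonation is a gradient.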